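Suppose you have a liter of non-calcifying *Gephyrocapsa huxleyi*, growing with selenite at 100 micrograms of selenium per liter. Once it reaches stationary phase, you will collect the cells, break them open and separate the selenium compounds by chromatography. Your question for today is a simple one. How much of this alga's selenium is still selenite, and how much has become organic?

Most of you would rinse with saline and call everything in the extract intracellular. But wash repeatedly, and the selenite peak drops a long way. Put phosphate in those washes, and it drops further. Meanwhile, the organic peaks barely move. You can change the apparent percentage converted just by reaching for a different bottle.

Where was that selenite? Probably on the cells and in the medium between them. Phosphate may displace it from surfaces, but that idea is untested, and it could be drawing selenite out of intact cells.

So here is what you do. Divide the culture in two and centrifuge at 5,700 × g for twenty minutes at four degrees Celsius. Leave the GF/C filters in the drawer, since they can leave several times as much selenite, even if you keep washing.

Take up one pellet in ice-cold 0.6 molar sodium chloride, 2.38 millimolar sodium bicarbonate and 25 millimolar sodium phosphate, at pH 7.5. Spin at 3,800 × g for ten minutes, still at four degrees, and throw away the supernatant. Do that three times altogether, with phosphate every time. Underline that part. Take the other pellet through the same three rounds without phosphate.

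Now extract both in the same way, and check the selenite peak by adding a known standard. That supports the identity of the peak. It tells you nothing about where the selenite sat in the pellet, which is why you will write "putative, wash-resistant selenite" in your report.

If all you wanted were organic compounds against a lower background, the phosphate pellet would do. Today you asked about the balance between the forms, so report the two preparations side by side.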